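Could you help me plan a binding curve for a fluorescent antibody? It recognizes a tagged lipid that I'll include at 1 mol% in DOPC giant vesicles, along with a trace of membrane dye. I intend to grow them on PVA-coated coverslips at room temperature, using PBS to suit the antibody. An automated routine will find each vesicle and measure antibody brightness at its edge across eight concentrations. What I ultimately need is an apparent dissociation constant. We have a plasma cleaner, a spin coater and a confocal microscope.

Your constant depends on measuring single, fully exposed membranes, so the harvest deserves the most care. The customary tap works in low-salt Tris. In PBS, DOPC forms crowded hemispheres that remain on the PVA, and tapping breaks them away as dense clusters. Your routine would then encounter merged edges and surfaces that antibody may not reach freely.

This is established for DOPC. Your tagged lipid could change things, particularly if it is charged, so start with the DOPC procedure and check it at step 8.

1. Plasma clean the coverslips, spin coat with 5% PVA of molecular weight about 145,000, and dry at 50°C for 30 minutes.
2. With a microsyringe, spread 5 µl of your mixture at 1 mg/ml into a uniform circle 22 mm across, giving about 1.3 µg/cm². Drops and stripes yield fewer detached vesicles.
3. Leave under vacuum for no less than two hours.
4. Add 1 ml of PBS and wait about an hour at room temperature.
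5. Examine the film in the membrane dye channel. Attached domes are normal at this stage.
6. Position a tip just above the surface and gently pipette 200 µl of buffer up and down. This is the key step. Don't tap the chamber or sonicate it, since a few seconds in the bath adds tubules and debris.
7. Transfer with a cut tip to chambers coated with 3 mg/ml beta-casein.
8. Before using any antibody, count single, clustered and defective vesicles. Look for what DOPC gives, which is clean, floating spheres of roughly 10–100 µm. If some clusters remain, exclude them, as cutting the lipid further may only cost you vesicles.
9. Add the eight antibody concentrations, let binding equilibrate, and image with fixed settings.
10. Subtract background and average the edge signal from isolated, intact vesicles. Fit I = Imax × c / (Kd + c), where I is that signal, Imax is its plateau and c is the free antibody concentration, and report Kd as your apparent constant.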